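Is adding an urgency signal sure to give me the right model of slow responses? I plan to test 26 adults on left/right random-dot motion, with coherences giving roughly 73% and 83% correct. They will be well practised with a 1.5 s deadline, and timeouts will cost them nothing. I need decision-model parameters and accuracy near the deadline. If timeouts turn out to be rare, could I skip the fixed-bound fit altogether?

No. Urgency fits better when misses are heavily penalized, but that advantage isn't established without penalties.

You do have reason to try it. In tasks like yours, estimated accuracy can reach roughly chance at the deadline for both difficulties, with hardly any timeouts. A fixed-bound model cut off at 1.5 s then overpredicts late accuracy. Unpenalized participants may lower their evidence requirement, or they may keep it and guess when time feels short. The pattern itself also varies between labs, so test it as follows.

1. Count timeouts and graph accuracy against response time for each coherence, with confidence intervals.
2. Fit a piecewise logistic curve to each participant's single-trial accuracy. Constrain the first slope to be at least zero, and search breakpoints in 10 ms steps up to 1 s. Read the value at 1.5 s together with the late slope and timeout rate, since the curve assumes gradual change and extrapolates from few trials.
3. Run that regression on simulated fixed-bound data. If it falsely reaches chance there, your own endpoint could be an artefact.
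4. Fit both a fixed-bound model and one adding the same rising signal to both accumulators, with drift variability in each. Leave the signal's offset, shape and scale free. This costs parameters, and fit cannot distinguish it from collapsing bounds.
5. Compare predicted timeouts and late accuracy with the observed values, as well as comparing BIC.

If you see fewer timeouts or a steeper fall than fixed bounds predict, test urgency against timed guessing, and add deadline-free blocks to learn whether the window is responsible. If late trials are too thin to tell, claim no endpoint and report only what holds under both fixed bounds and urgency. If fixed bounds match timeouts and late accuracy with comparable BIC, keep fixed bounds.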